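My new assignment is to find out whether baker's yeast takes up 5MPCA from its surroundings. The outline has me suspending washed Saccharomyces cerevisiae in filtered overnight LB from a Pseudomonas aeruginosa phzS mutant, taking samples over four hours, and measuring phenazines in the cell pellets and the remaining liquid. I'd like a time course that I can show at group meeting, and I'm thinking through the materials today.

I should feed the yeast filtrate from the E. coli producer, and verify 5MPCA in it before starting the clock. That strain constitutively expresses phzA-G and phzM together with a phzS frameshifted late, at T998, and it releases the compound. The mutant in the outline is a shakier bet. Losing PhzS ought to trap its substrate, but a P. aeruginosa strain is known in which that leaves hardly any in overnight LB supernatant. Empty pellets could then look like failed uptake when there was nothing to take up.

I'll grow the producer overnight in LB at 30 °C with selection, filter it, and treat an empty-vector culture likewise. I need to see that yeast tolerates the control filtrate, antibiotic included. A yeast-free tube will show any loss unrelated to cells.

Experience differs from lab to lab, so our mutant and its parent get tested too, early and overnight, with the producer beside them on LC-MS at m/z 239.0815. Unless the mutant shows a substantial amount, I'll run the time course on the verified E. coli batch.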